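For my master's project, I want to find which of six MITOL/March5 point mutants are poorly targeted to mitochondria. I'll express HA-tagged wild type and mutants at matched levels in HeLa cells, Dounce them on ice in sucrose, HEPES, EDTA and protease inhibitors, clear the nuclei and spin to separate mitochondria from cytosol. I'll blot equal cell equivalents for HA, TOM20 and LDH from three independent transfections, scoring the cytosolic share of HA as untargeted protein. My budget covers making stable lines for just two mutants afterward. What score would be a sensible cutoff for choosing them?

Start with what a perfectly targeted protein would score in this preparation, because nothing in your plan establishes that independently. For a multi-pass membrane protein, the natural guess is nearly zero. A small amount of experimental work on MITOL suggests something that theory would not predict: a substantial, poorly quantified share of tagged wild type can reach the supernatant even though it looks mitochondrial by microscopy and TOM20 pellets cleanly. It appears to detach during fractionation. You can check this by staining and fractionating wild-type cells from the same transfection and seeing whether the results disagree.

A high-scoring mutant might thus be untargeted, or might reach mitochondria normally and come off more easily after lysis. Even a threshold relative to wild type cannot separate those cases.

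Choose by HA and TOM20 immunofluorescence instead. Measure their correlation in coded confocal images of cells with comparable expression, treating each transfection as one replicate. Spend your budget on the two mutants that fall furthest below wild type, provided both consistently show HA outside mitochondria.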